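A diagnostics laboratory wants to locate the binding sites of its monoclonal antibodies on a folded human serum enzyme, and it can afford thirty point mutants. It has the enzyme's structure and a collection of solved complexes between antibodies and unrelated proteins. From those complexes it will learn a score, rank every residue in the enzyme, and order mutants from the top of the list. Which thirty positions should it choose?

Antibodies touch surfaces, whereas untouched residues include both surface and core. Let E, S and B be an amino acid's frequencies in epitopes, other surface, and all non-epitope residues. Then

L = log(E/B) = log(E/S) + log(S/B).

The first term is the weak antibody preference. The second captures the stronger surface-versus-core contrast. Discarding buried residues makes B equal S, erasing that term, and geometric exposure replaces it only partly. Because every position competes here, keep buried residues in B. Sum L within k ≈ 22 Å, weighting Cα distance d by 1 − 0.8d/k, and choose mutants from that ranking.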